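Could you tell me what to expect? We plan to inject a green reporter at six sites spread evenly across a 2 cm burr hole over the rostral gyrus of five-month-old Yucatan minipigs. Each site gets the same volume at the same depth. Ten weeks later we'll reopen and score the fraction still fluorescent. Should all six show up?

Probably not. You're assuming that two looks through one opening cover the same ground. When the observable portion changes between looks, the difference gets credited to the thing being studied. In ancient dental plaque, for example, one gum bacterium can seem to have gained genes recently, because older samples more often contain a sister species that is mistaken for it.

Your sample is chosen by a rim of growing bone. Any site that it hides will be scored as dark, so you'll underestimate how well expression lasts.

The direction is a particular fact about these pigs. Within 1–3.5 months, skull remodeling buries the lateral cortex, while the medial cortex stays visible. Group your six sites in the medial half, spaced front to back and clear of the sagittal sinus and its veins, and map them against the vessels. If one is missing at reopening, follow its vessels to the rim, extend the hole laterally and check for fluorescence before scoring it.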